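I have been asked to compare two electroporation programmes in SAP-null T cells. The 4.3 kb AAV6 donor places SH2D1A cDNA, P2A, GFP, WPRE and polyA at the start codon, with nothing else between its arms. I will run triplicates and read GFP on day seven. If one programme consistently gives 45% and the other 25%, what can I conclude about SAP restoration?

The usual worry is packaging, but 4.3 kb is comfortably below AAV's limit of about 4.7 kb.

More interesting is that I am scoring a proxy, which exaggerates rescue if it can succeed while a later requirement fails. Hormone-deficient fly larvae fed cholesterol can manage one moult and still never mature. The equivalent here would be GFP running from its own downstream promoter. That arrangement can turn half the cells green with essentially no SAP, even behind a polyA, possibly by suppressing native transcription.

My donor has no such promoter. GFP is translated after SAP from the same message, and in T cells this very design gives normal SAP levels and matching positive fractions. I will gate against the usual controls and conclude that the first programme restores SAP in roughly 45% of cells, against 25% for the second.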